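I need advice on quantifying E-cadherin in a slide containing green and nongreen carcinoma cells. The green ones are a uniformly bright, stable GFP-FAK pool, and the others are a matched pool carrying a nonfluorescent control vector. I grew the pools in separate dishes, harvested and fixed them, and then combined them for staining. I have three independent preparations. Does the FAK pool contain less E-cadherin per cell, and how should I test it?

Most people would compare green with nongreen cells on each slide, and that is right here. The comparison becomes unsafe when living negative cells share junctions, matrix or medium with expressing cells, because they may respond so strongly that the apparent effect reverses. Your pools met only after fixation, so the nongreen cells already represent a separate control culture.

Measure background-subtracted E-cadherin per cell with identical settings. Subtract the nongreen mean from the green mean within each preparation, then report the average of the three differences with its confidence interval.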